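How specific is a "genus-specific" PCR in a different sea? Primers for the diatom Pseudo-nitzschia also amplify a common Arctic diatom of another genus, giving a product of plausible size that inflates the species count. Specificity holds only among the alternatives against which it was tested.

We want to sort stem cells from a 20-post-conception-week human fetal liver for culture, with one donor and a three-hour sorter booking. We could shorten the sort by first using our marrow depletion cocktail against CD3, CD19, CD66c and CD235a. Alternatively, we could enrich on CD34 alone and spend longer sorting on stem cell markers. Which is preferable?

The cocktail brings a definition of unwanted cells from one tissue into another, where wanted cells may meet it too. Marrow corresponds to the familiar waters, CD66c to the primers, and primitive fetal cells to the extra diatom. But whereas a stray PCR peak can be reclassified afterwards, cells discarded with the beads are gone.

Take the second route. Both CD66c and CD33 stain a large share of fetal liver CD34+ cells at this age, possibly most, well beyond a small granulocyte-committed tail. On an aliquot, give each lineage antibody its own channel and calculate what fraction of CD34+CD38−CD45RA−CD90+CD49f+ cells it would remove. Admit CD66c or CD33 to a depletion cocktail only if that loss is negligible.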